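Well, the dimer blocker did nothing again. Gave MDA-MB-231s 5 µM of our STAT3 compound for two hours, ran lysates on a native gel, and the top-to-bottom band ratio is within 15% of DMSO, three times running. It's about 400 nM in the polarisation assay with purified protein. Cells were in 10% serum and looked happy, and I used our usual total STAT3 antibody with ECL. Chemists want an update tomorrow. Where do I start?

My best bet is that the gel can't see what your compound does. Assuming it targets the SH2 domain, it should block phosphotyrosine-dependent dimers, but total STAT3 antibody also detects the large unphosphorylated pool, which dimerises through other contacts. Start by running leftover lysate on an SDS gel for pY705 and total STAT3, provided it contained phosphatase inhibitors. SH2 blockade should lower pY705 by preventing receptor recruitment.

The next suspect is exposure. Your 5 µM is only about twelve times the biochemical potency, which serum binding or poor permeability could easily swallow. Try 1, 5 and 20 µM for two hours in 0.5% and 10% serum, with and without a final 20 minutes of oncostatin M at 10 ng/mL. Include 1 µM ruxolitinib as a positive control, and run both gel types with unsaturated exposures.

If ruxolitinib removes pY705 without shifting your ratio, drop the native assay, which also lets a reversible inhibitor dissociate after lysis. If you need to rescue it, first check that STAT3 knockdown depletes the top band, since an antibody that is clean on SDS blots can still give background on native ones. If your compound works only in low serum, suspect protein binding. If it fails in both, check SOCS3 mRNA, then ask for LC-MS measurements of cell uptake and stability in medium.

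Tell the chemists that it binds purified protein, but cellular activity is unresolved until the readout passes a positive control. Ask them for solubility data and an inactive analogue.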